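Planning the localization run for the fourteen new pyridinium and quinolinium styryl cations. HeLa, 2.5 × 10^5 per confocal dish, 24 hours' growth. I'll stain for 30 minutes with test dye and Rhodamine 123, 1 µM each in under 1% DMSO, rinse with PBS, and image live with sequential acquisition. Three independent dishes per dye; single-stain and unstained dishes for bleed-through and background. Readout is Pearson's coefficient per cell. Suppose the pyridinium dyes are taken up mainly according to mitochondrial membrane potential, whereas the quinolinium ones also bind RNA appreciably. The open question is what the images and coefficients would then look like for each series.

Rhodamine 123 is itself held in mitochondria by membrane potential, so it reports cell condition as well as location. That is useful because lipophilic cations can depolarize mitochondria, and I could otherwise be imaging dying cells. However, 1 µM for 30 minutes is a mild, ordinary exposure for styryl dyes, and the DMSO is tolerable for that time. Toxicity would have to be unusually fast to rearrange the staining, and it would show up as dim, diffuse rhodamine and fragmented mitochondria compared with the rhodamine-only dishes. There is no reason to change the protocol.

The pyridinium dyes should show bright threads and networks through the cytoplasm, densest around a dark nucleus, closely overlapping Rhodamine 123. Pearson's coefficients should be high, roughly 0.8 to 0.9, with noise and mitochondrial movement between sequential frames keeping them below 1.

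The quinolinium dyes should show the same mitochondria plus a few bright nucleoli and a diffuse cytoplasmic haze from ribosomal RNA. Those signals have no rhodamine counterpart, so whole-cell coefficients should be lower but still positive, perhaps 0.4 to 0.7 as a rough guess. The value will fall as the RNA-bound share of fluorescence rises, and binding often brightens styryl dyes considerably.

I'll include the nucleus in each cell outline so that nucleolar signal counts, then average by dish, giving three replicates per dye. Nucleoli visible only in the test channel should be the clearest difference between the series.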